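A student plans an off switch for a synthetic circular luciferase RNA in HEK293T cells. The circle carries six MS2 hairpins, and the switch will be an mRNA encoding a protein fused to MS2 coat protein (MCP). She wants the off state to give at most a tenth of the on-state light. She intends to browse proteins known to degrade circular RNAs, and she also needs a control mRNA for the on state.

1. Which proteins should she try first?

She should try CNOT7 and DCP1A, which her search would miss. Tethered in cultured human cells, either cuts a synthetic circle's luciferase output by over 90%, although circles have no cap or tail.

2. Could catalytically inactive CNOT7 provide the on state?

No, it still represses. She should use Flag-MCP.

3. How should she pick the final switch?

She should compare CNOT7, DCP1A and YTHDF2 fusions against Flag-MCP on her circle, with and without hairpins, and adopt the strongest hairpin-dependent repressor.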